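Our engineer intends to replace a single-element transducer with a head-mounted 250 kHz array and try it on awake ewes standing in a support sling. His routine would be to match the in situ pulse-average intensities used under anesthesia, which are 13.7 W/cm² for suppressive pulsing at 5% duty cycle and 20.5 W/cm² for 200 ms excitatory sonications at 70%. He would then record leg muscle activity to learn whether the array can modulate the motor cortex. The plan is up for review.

Find an intensity that leaves each ewe undisturbed, separately for each pulsing scheme, before evaluating the array. Use about ten seconds of suppressive pulsing for one test and five 200 ms sonications for the other. Whenever she shakes her head or lurches, cut the intensity and retest.

Matching the anesthetized settings falls short because both disturb most awake, unrestrained ewes, although a sizable minority accept the excitatory one. The low duty cycle of the suppressive scheme does not prevent this. Unrestrained ewes generally end at roughly 5 W/cm² in situ, where suppression can still be detected. Tolerance in a sling with a new array is unproven, so he should budget for that figure and let these tests determine the actual values.

Skipping this step could also make the device look successful for the wrong reason. Excitation typically yields a contralateral muscle response in fewer than one trial in ten, with no visible hind-limb movement, so a jerk must not be scored as motor stimulation. Approve the plan once it assigns every ewe her own tested intensity for each scheme.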